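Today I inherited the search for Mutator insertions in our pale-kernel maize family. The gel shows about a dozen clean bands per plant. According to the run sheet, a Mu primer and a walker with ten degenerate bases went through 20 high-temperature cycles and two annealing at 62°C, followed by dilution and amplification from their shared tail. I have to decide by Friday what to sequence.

Maize repeats make me want to distrust everything, yet available sites are not priming events. Junction yield goes roughly as target ends × linear cycles × p, and background as site pairs × p². If walker priming probability p is tiny, junctions prevail. Nobody has measured p, so I will verify.

I'll repeat both rounds, omitting each starting primer in turn. If those lanes lack bands, I'll clone without nesting and look for Mu termini joined to flanks. Walker-only bands would mean removing a 62°C cycle, since that count is my main lever.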